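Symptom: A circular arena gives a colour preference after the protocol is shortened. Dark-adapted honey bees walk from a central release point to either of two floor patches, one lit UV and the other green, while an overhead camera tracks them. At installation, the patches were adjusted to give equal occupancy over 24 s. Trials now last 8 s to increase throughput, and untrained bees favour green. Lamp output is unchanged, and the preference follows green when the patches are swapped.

Likely cause: The original balance applied only to 24 s. Occupancy combines how many bees reach a patch with how long they remain. If UV keeps its visitors longer, equal totals require it to be so dim that most go to green first. UV catches up late, and the shorter trial cuts off that recovery.

Check: From the installation videos, count first patch visits and plot the fraction of bees on each patch every second. Look for an early green lead followed by a crossing. Also light each patch alone and compare the fractions leaving after arrival. The explanation is unproven and rests on confined bees, so these checks matter in an arena.

Remedy: Run several intensity ratios at 8 s. Fit (UV time − green time)/(UV time + green time) against log ratio and use the zero crossing. If you score first visits, fit the fraction visiting UV first and use 0.5 instead. Confirm on new bees that the confidence interval meets a preset margin. If you need both measures balanced, try another pair, such as blue and green.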